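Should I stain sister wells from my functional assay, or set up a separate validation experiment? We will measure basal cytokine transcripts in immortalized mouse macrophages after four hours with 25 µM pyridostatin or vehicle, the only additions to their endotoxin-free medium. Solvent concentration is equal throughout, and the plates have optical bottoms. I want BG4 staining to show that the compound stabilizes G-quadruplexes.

A solvent effect is the obvious thought, but yours is matched across wells.

Borrowing a functional assay's conditions does call for a look at what else comes with them. A second treatment can interact with a compound so that its marker disappears while its effect persists. In these macrophages, LPS given with or before pyridostatin can cancel the BG4 rise, though co-treatment still suppresses cytokines, making a good ligand seem inert.

That requires a stimulus, and your cells receive none. Your functional assay already compares ligand alone with vehicle in unstimulated cells, which is the right test of stabilization. A separate experiment would simply repeat it.

Use the sister wells. Fix them at four hours, measure BG4 per nucleus and divide the treated mean by the vehicle mean in three independent runs. A ratio reliably above one supports your claim.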